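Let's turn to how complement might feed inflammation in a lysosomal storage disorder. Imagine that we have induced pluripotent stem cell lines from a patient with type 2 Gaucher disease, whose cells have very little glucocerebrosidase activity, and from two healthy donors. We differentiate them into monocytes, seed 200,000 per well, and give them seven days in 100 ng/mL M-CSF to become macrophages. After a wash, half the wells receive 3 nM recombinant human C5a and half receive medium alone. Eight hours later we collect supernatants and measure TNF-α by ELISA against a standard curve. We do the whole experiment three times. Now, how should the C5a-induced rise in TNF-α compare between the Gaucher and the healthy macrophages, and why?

Cytokine release assays were established on blood-derived cells, and this version relies on mature macrophages that express C5aR1 and can secrete TNF-α. Stem-cell-derived macrophages matured in M-CSF generally have both properties. In healthy cells, 3 nM C5a engages the receptor but is a weak TNF-α stimulus alone. Glucocerebrosidase deficiency causes glucosylceramide and glucosylsphingosine to accumulate, priming inflammatory signaling and reinforcing the C5a–C5aR1 pathway.

Macrophages in patients acquire much of their lipid by eating blood cells, so unfed cultures might store too little. However, the type 2 deficiency is severe, and membrane turnover and ingested debris supply substrate throughout differentiation, making a complete absence of priming unlikely.

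Line-specific differentiation could also alter responsiveness. Reversing the expected difference would require substantially poorer maturation or receptor expression in the patient line, which nothing here suggests. This mainly limits attribution, which restoring enzyme activity in that line would strengthen.

The Gaucher macrophages should therefore show a clearly larger TNF-α rise over their own medium-only wells, while both healthy lines should respond only slightly. Baseline secretion may also be higher, but the central result is an amplified response to C5a in cells primed by lipid storage.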